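A brain imager would naturally assume that average head motion describes how still someone lay. But if corrupted frames are deleted first, the average omits the worst movements, and a restless person can look calm.

Food microbiologists sequencing the gene gyrB may likewise delete reads from its relative, parE. Many species yield mostly parE, so they are undercounted. Both cleanups throw away part of what is being measured.

**Exercise.**

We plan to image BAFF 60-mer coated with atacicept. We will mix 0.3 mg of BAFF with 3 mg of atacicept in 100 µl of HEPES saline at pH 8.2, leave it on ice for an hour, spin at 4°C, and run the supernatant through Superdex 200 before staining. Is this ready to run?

**Solution.** No. The spin rejects material unexamined, and any selection that correlates with the target biases what remains. The pellet corresponds to the deleted frames and reads. Expect essentially only free receptor on the column, inviting the conclusion that the complex is irreversibly crosslinked.

The analogy can't reveal the remedy. For unknown reasons, this complex precipitates almost completely on ice, yet redissolves at room temperature as intact, coated particles. Confirm this by chilling and rewarming an aliquot. Then keep the cold pellet, dissolve it in the same buffer at room temperature, and run the column at room temperature too. Collect the early peak and keep it off ice.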